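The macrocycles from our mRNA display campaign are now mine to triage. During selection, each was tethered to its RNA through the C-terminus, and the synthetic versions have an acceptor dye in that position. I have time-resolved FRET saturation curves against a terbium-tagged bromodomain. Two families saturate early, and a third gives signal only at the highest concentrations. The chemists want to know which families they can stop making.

Normally I would trust a label at the old tether site and cut the weakest family, but that assumes a dye behaves like the tether. It may instead hinder binding enough to disguise a nanomolar ligand as a micromolar one. How frequently this happens is unclear, so I need a direct check.

I will request dye-free representatives of all three families for surface plasmon resonance, plus versions labelled at the other end where the chemistry permits. Work on a family stops only when its dye-free affinity is poor too.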